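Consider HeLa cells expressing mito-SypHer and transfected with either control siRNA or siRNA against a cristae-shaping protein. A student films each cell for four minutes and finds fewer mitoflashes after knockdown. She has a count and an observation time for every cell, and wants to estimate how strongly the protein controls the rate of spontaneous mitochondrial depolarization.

Dividing flashes by time is the standard estimate, but it assumes that every depolarization produces a visible pH response.

Suppose a cell depolarizes N times in T minutes, and K of those events alkalinize the matrix detectably. Its flash rate is then

F = K/T = (N/T) × (K/N) = D × C,

where D is depolarization frequency and C is coupling. SypHer supplies only K. Halving either factor therefore looks identical, and losing a protein can push F toward zero with D unchanged.

Separating them requires N, obtained independently of pH. Load about 4 nM TMRM and count its abrupt, reversible losses beyond baseline noise, once per synchronous region. Because K is a subset of those events, SypHer must be recorded simultaneously, at one frame per second or faster. Count toward K each loss with a local SypHer rise starting within one frame.

Report D for initiation and C for the response, leaving C undefined when N is zero. Support for this model varies among laboratories, so test whether healthy controls give C of about 0.9 or more.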